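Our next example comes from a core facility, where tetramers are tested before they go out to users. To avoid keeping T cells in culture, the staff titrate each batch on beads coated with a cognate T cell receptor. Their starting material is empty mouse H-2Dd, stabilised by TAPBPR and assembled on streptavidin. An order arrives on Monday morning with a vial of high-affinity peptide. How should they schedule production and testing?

Load overnight at 4 °C with a tenfold molar excess of peptide over monomer, and test on Tuesday. Even tight binders enter chaperoned H-2Dd slowly. Stop after an hour and TAPBPR stays attached, however thoroughly you wash. On cells, that means roughly 2.5 times more reagent for half-maximal staining, though the penalty may differ with beads or other peptides. So, after biotin blocking and washing, run a gel beside a no-peptide sample. Look at 45–50 kDa, and proceed to the beads only when that TAPBPR band has vanished.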